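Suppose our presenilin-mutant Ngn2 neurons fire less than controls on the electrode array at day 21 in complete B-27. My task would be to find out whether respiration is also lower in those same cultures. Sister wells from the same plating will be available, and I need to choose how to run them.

If I were deciding whether these lines can show a respiratory deficit at all, I'd test complete and reduced-antioxidant media on days 12 and 20, since routine medium can miss one, though labs differ on that.

But this question concerns the very cultures whose firing we record. Changing their medium would break that link, and normal respiration under those conditions would be a valid answer. I'll keep the sister wells in complete B-27 and measure basal and maximal respiration, with cell counts, on day 21.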